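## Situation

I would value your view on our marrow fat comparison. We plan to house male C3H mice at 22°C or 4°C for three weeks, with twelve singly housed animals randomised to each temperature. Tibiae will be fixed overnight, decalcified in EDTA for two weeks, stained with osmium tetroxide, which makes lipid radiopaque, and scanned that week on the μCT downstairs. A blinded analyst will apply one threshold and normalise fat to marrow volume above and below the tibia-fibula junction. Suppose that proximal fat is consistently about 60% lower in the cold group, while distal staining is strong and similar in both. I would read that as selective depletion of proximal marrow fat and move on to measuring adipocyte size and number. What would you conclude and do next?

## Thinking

Could anything other than fat loss give me a large proximal difference with an unchanged distal signal? Osmium reacts with double bonds in lipid and is consumed as it moves inward, so dense fat can leave an unstained core. But poor penetration should chiefly undercount the fattiest regions, which would tend to shrink a difference. I see no good reason for it to affect the proximal marrow of cold mice selectively when the bones are processed alike.

Cold might change lipid saturation and therefore osmium uptake. Still, marrow droplets contain plenty of unsaturated lipid and stain intensely, so pushing 60% of their volume below threshold would take a drastic, local change in composition. That seems much less likely than losing lipid.

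Residual mineral would also be radiopaque, but two weeks in EDTA is ordinarily ample for mouse tibiae, and neither aqueous fixation nor EDTA extracts much triglyceride. Decalcification does make the marrow boundary fainter, and cold could alter the bone itself. Yet the denominator would have to grow two and a half times to explain this result alone, which is implausible for either outlining error or three weeks of remodelling. Blinding and a common threshold further limit analyst bias.

Single housing prevents huddling and applies to both randomised groups, making each mouse an independent unit. I know that 22°C is already cool for mice, but that only defines the comparison as severe against mild cold. Any weight loss or sympathetic activation would be part of the response, and no particular mechanism is being claimed. Strong distal staining could conceal a small change, though hardly one comparable to the proximal loss. The pattern also agrees with what I know of this tissue, in which proximal adipocytes are labile and distal ones comparatively stable.

I would conclude, with good confidence, that cold preferentially depletes proximal marrow fat in these male C3H mice. The scans cannot distinguish smaller cells from fewer cells, so I would go straight on to measuring adipocyte size and number in both regions, as proposed.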